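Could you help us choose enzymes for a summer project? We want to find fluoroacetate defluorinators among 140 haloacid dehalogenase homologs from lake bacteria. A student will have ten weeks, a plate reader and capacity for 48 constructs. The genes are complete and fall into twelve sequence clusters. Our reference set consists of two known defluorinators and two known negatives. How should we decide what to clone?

Any selection rule you devise now will rest on four known answers. With so few examples, many irrelevant measurements divide positives from negatives perfectly. A measurement with a plausible mechanism behind it is especially persuasive, even when the real determinants lie partly elsewhere.

Your two positives might well have tighter halide pockets in molecular dynamics, or sit together on a tree. Across this family, however, neither compactness nor clade separates the activities, and residues beyond the active site, particularly in the C-terminal tail, contribute to specificity. Either rule would look better than it is and could exclude good enzymes.

Spend the first 24 constructs on getting more answers, with two from each cluster. Wash expressing cells twice in HEPES and test 1 mM fluoroacetate for 24 hours at 37 °C, with chloroacetate alongside to recognise inactive protein. Pool these results with published assays and train a random forest on aligned full-length sequences. Support for this method is still modest, so test it on withheld clusters against simply copying the nearest homolog's label. If neither predicts well, keep choosing for diversity. If the forest does, give most remaining slots to varied candidates scoring above about 0.8.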